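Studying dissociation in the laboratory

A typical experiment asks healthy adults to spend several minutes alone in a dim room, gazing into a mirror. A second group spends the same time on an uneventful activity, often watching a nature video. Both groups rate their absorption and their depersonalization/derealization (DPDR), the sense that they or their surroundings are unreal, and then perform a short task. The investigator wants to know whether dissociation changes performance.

The answer depends heavily on what the second group does. Emotionally neutral footage is still a mild induction under these conditions. It increases absorption generally, and increases DPDR in people of average or high trait dissociation, possibly because passive immersion is enough to cause detachment. The groups become more alike, and a real effect may be missed.

A better control appears to be reading a neutral factual article, with room, lighting and duration matched. Reading can also increase absorption, so the two states must be scored separately.

Measure trait dissociation on a separate day. Take state ratings at baseline, after the activity and after the task, which should follow immediately. Model these repeated ratings as condition × time × trait. If video is retained as a third arm, compare reading with the other two together, then video with mirror gazing.

Because the evidence for reading is limited and comes from students, verify that control DPDR stays steady at low, average and high trait levels. Where it rises, equal performance cannot establish that dissociation is irrelevant.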